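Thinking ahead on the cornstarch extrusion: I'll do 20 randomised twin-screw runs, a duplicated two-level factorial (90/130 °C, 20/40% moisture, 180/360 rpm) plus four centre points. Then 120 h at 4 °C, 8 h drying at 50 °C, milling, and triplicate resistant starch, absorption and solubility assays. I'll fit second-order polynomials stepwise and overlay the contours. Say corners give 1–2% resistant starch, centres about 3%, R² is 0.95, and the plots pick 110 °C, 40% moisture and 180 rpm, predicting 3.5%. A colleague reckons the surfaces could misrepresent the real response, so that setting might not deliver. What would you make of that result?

Your chosen setting has temperature at its midpoint and the other two factors at their extremes, a combination this design never tests. In coded units, all three squared terms equal one at every corner and zero at the centre, so they are indistinguishable. You can detect curvature, but you cannot tell whether it belongs to temperature, moisture, screw speed or a mixture of them.

That matters here because the centres exceed the corners by roughly 1.5 percentage points, which is the largest feature in the data. Stepwise fitting has evidently assigned that rise to temperature, producing the peak at 110 °C. Assigning it to moisture or speed would give exactly the same R² of 0.95 and a different optimum. If moisture is really responsible, your chosen setting would give about the average of the two corners at 40% moisture and 180 rpm, so 1–2% instead of 3.5%. Duplicate runs and triplicate assays cannot resolve this.

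Your colleague is right, then. The prediction might come true, but these data do not locate the optimum, and any curved absorption or solubility contours share the same ambiguity. The best supported setting is the centre, at 110 °C, 30% moisture and 270 rpm, giving about 3%.

I would add six face-centred axial runs, moving one factor at a time to its low or high level, plus a couple more centres. Then refit the full quadratic and confirm its optimum with fresh extrusions.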